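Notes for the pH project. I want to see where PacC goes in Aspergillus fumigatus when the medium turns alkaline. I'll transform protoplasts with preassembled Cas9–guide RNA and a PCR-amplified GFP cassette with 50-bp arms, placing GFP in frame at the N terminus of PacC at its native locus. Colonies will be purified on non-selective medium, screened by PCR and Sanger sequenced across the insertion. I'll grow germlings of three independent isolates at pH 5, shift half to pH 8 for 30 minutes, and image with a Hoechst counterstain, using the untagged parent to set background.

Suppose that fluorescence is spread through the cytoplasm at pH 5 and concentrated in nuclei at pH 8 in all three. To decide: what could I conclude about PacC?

My main question is whether GFP faithfully follows PacC. Alkaline signalling activates PacC by removing its inhibitory C-terminal region, leaving the N-terminal, DNA-binding portion. An N-terminal tag should therefore stay with the active protein, and insertion at the native locus avoids the overexpression that a foreign promoter could cause.

Could the tag still distort expression, processing or import? It might alter amounts or kinetics, but to overturn my reading it would have to create a pH-dependent relocation that normal PacC lacks. That is unlikely. Blocked import would prevent nuclear accumulation, and cleaved-off GFP would stay diffuse at both pH values. GFP brightness does vary with pH, but intracellular pH is well buffered, and general brightening would not move the signal into Hoechst-stained nuclei.

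I could conclude that PacC, as reported by the tagged protein, is largely cytoplasmic at pH 5 and accumulates in nuclei within 30 minutes of a shift to pH 8, consistent with activation by the Pal pathway. The images alone would not identify which processed form is nuclear or show that it regulates its targets. Those further claims would need an anti-GFP immunoblot and target-gene measurements.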